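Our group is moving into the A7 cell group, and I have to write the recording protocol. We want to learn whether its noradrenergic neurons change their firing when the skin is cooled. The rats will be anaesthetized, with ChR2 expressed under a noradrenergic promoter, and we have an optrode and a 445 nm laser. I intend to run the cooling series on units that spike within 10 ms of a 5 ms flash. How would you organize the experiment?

Give every well-isolated unit 1 s light pulses before deciding whether to move on, and run the cooling series on any whose firing rises above baseline. You can reclassify a recorded unit later, but you cannot recover one you passed by.

The reason comes from rat locus coeruleus, where some opsin-expressing neurons respond slowly and some units need 0.1–1 s of light. Short-pulse criteria discard them. Small photocurrents, which take longer to bring a cell to threshold, are the probable explanation. For A7, regard long-pulse tagging as untested and treat any slow units as candidates.

I would arrange the work like this.

1. Stain injected tissue for dopamine β-hydroxylase and confirm that the opsin is restricted to noradrenergic neurons. Mark your recording sites so you can place them in A7.
2. At each unit, record spontaneous firing, then deliver repeated 1 s pulses, starting at 20 mW. Compare the rate during light with the rate just before it.
3. Follow with 5–100 ms pulses and note the shortest effective duration. Reliable, short-latency, low-jitter locking is still good evidence of tagging.
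4. Apply the same cooling series to locked units and candidates.
5. Prepare A7 slices from similarly injected rats and give long pulses while recording labelled cells and unlabelled neighbours. Results differ between labs even in locus coeruleus, and a rate increase in the animal might reflect electrical coupling, network input or heat.

The slice result you are looking for is excitation confined to labelled cells, which would support direct activation of your candidates. Excited neighbours would mean describing them only as light-responsive. Base your main cooling result on the locked units, and present the slow group beside it with its pulse lengths and the slice outcome.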